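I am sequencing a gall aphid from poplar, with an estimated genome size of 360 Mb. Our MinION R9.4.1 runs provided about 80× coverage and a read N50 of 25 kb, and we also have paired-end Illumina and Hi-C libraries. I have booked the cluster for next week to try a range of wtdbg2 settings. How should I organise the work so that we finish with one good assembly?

Most people would sweep the settings, rank the outputs and discard all but the winner. The flaw is that a losing run can contain genes and joins the winner lacks. This can happen between ordinary and homopolymer-compressed seeds, probably because they pick up different overlaps. Together, the two runs may yield something better than either.

First, cover both seed types, using `-x ont -p 0 -k 17` and `-x ont -p 19 -k 0`. Your reads should tolerate `-L 15000`, but relax it if the retained depth is poor. Queue a Flye job as another contender.

Second, and most importantly, look beneath the BUSCO percentages. Score both wtdbg2 outputs with the same version, lineage and options, and match their results gene by gene. If U genes are complete only in the loser and N were searched, U/N is about the most you can hope to add. Use a whole-genome alignment to see whether either output crosses the other's contig ends. A loser that brings no genes and no joins can go.

Third, if they are complementary, feed them to quickmerge. Make the more complete one the query, set `-l` near the N50 of the other, and start with `-ml 10000`. Some genes may fail to carry over.

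Fourth, test the outcome, because experience with this approach rests on a single genome. Hold polishing equal, since uncorrected errors make genes look incomplete. Require better completeness and contiguity than both parents, little extra duplication and a length reasonable for 360 Mb. Misjoins can flatter N50. If Flye is better still, use it.

Fifth, run Racon three times and Pilon three times, the latter with your Illumina data. Then remove haplotigs, reading the cutoffs from your own coverage plot.

Finally, compare Illumina k-mers with the assembly to expose lost or redundant sequence, and inspect the Hi-C contacts during scaffolding to repair incorrect joins.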